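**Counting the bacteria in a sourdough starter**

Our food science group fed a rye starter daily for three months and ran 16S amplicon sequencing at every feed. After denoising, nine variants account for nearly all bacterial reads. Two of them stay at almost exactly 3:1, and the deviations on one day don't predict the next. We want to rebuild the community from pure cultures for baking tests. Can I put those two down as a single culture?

**Accepted answer**

Not yet, because you might leave out a member. Daily feeding or mutual dependence could hold two species at 3:1 with nothing but sampling noise on top. Revisit any correlated pairs you split for drifting, too, as a changing blend of strains can shift the ratio of copies that share cells.

Once a pair correlates in both reads and fractions, assign taxonomy to each sequence and see how similar they are. Then fetch whole genomes for those taxa and their relatives, and BLAST both variants against every one, comparing full-length alignments. That search should drive your choice.

Plan on one culture if a genome has perfect matches to both at distinct loci, ideally near 3:1. Plan on two if they match different taxa and each is much further from the other's genomes than the roughly 1% or less typical among copies. Near-identical variants with no genome in common stay undecided, since assemblies often lose repeated rRNA genes.

The accuracy of these rules hasn't been established. You are culturing anyway, so sequence your isolates and see whether one carries both.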